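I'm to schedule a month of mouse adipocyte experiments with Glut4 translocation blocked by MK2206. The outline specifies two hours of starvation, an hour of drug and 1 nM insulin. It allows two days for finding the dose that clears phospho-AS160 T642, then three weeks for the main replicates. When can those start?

All my dates depend on an early signal speaking for a late event, and early signals can survive when the event doesn't. Cytomegalovirus can bind inhibitor-treated cultures normally on ice yet be poorly retained when warm, possibly because firmer attachment fails. My band could similarly stay visible in fully blocked cells, committing me to three weeks of excess drug.

MK2206 can abolish translocation with much T642 phosphorylation remaining. That's unexplained, and results differ among labs, so I need time to check here. I'll first schedule three surface-staining titrations with HA-Glut4-GFP, from 0.01 to 10 µM, with and without insulin, and take the lowest dose leaving under 10% of the response. Replicates start once resistant Akt2-W80A restores translocation at that dose.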